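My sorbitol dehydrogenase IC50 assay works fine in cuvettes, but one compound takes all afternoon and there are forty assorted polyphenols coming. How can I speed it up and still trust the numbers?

Move the assay into clear 96-well plates and read NADH kinetically at 340 nm. Eight concentrations in duplicate fits four compounds per plate with controls and blanks, so forty becomes two or three days' work.

Use 200 µL per well, keeping your cuvette substrate and cofactor concentrations, with DMSO matched at 1% or less. Preincubate threefold dilutions from 100 µM with enzyme for five minutes, start with substrate from a multichannel pipette, and read for ten minutes. Adjust the enzyme to give linear rates with under 10% conversion. First check that a compound you've already measured comes within about twofold of its cuvette IC50, then include it daily.

Polyphenols can absorb at 340 nm, oxidise and aggregate. Subtract a no-enzyme slope at each dose, keep total absorbance below about 1.5, and include 0.01% Triton X-100 if the enzyme tolerates it. Make dilutions fresh. If you currently oxidise sorbitol at pH 9 or above, consider fructose reduction near pH 7, where polyphenols are more stable, although IC50s may shift.

If you expect many inactives, screen at 10 and 100 µM first, then run curves only on hits, repeating them on another day. Without a plate reader, that same triage and a multicell changer will save the most time.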